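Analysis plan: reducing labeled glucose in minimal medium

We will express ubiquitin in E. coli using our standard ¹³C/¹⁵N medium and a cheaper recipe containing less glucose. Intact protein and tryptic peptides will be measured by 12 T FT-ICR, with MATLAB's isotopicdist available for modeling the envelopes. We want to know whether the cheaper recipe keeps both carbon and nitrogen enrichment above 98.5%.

A hasty fit could assign a nitrogen shortfall to carbon and condemn the wrong ingredient. Near complete labeling, edited isotopicdist can produce mass errors above 5 ppm in peptides and 15 ppm in proteins. Relaxing the tolerance to absorb them hides the slight centroid shifts that distinguish ¹³C from ¹⁵N.

Software verification will therefore precede fitting. For every formula, the lightest peak simulated at 100% will be compared with M + 1.0033548 × C + 0.9970349 × N, where M is the unlabeled monoisotopic mass in daltons and C and N are atom counts. Centroids at 99% will also be compared with js-emass. We will retain isotopicdist only if both agree well within 1 ppm. Otherwise, js-emass will replace it and undergo the 100% test.

Spectra will be calibrated, and peaks matched, to 1 ppm. A two-dimensional grid with 0.1 percentage point spacing will locate the lowest root-mean-square intensity error. We will prioritize large, intense peptides and exclude grid-edge solutions. The cheaper recipe will be adopted if both fitted enrichments clearly exceed 98.5%.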